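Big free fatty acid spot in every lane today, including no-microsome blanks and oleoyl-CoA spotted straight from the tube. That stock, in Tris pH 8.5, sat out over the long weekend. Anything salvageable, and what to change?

Your oleoyl-CoA has almost certainly hydrolysed. Thioesters are unstable at pH 8.5 over days at room temperature, and the spot from the tube alone clears the microsomes. Retire that stock and repeat today's assays, since the true donor concentration is unknown and the released CoA and oleate may affect the rates. Strong product bands still count as qualitative evidence of activity.

To confirm, run the old stock beside a fresh one and oleic acid in butanol, acetic acid and water (5:2:3), which moves acyl-CoA off the origin but well behind the fatty acid. If the fresh stock looks equally bad, check the spotting solvent and plate for contamination.

Salvage is only worthwhile if the material is radiolabelled or scarce. If a useful amount remains intact, bring it to pH 4 to 5, extract the fatty acid three times with hexane and recover the acyl-CoA on C18. Measure the concentration after that cleanup, because free CoA also absorbs at 260 nm. Labelled oleate from the hexane can be reused for synthesis.

Make the replacement at about 1 mM in 10 mM sodium acetate or MES, pH 5 to 6, and keep single-use aliquots at −80 °C. Thaw on ice and add it to assay buffer just before starting. Keep the stock-only lane on future plates as an early warning.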